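Whatever you do to a cell, you may also be doing to the machinery that gives you your signal. Remove the regulators GLD-1 and GLS-1 from a worm, and its germ cells stop staining for a standard meiosis marker. We don't know why. You'd swear that meiosis never began, yet independent signs show that it did.

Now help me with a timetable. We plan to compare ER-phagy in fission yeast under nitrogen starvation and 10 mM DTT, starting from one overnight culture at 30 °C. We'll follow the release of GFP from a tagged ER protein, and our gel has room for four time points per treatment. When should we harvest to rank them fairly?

Before choosing times, notice that the event must be converted into a marker, and a condition that hampers conversion hides the event. ER capture is our meiotic entry, and free GFP is our stain. Unlike the worm people, we have a suspect: DTT can inhibit vacuolar proteolysis. That is probably why, on the little evidence available, it can lose on blots while winning on capture. No harvest time is known to fix that.

So schedule electron microscopy, starting at 12 hours for both treatments and an untreated control. Use the fusion mutant *fsc1Δ*, and count autophagosomes enclosing membrane in over 50 cells apiece. Working in budding yeast? There DTT takes ER straight into the vacuole, so image delivery at matched times.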